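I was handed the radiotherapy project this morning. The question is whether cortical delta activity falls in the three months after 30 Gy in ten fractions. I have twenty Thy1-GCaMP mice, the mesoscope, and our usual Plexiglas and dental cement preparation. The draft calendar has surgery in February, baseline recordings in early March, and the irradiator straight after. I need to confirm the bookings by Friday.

What else sits in the beam on that calendar? The window does, and X-rays can spoil its clarity. Knowing that bulk acrylic tolerates radiation tells me little about a cemented assembly on a living skull. Blur and extra background would shrink ΔF/F, and I would call that lost delta power.

Could I subtract it out? My baselines would precede the damage, and my shams would never get it, so neither helps.

I have to move surgery after irradiation and give up the paired design. I'll randomize littermates to X-rays or anesthesia alone, then implant everyone one to two weeks after the last fraction. That gap is unvalidated, so scalp condition and weight will decide. After recovery and a week of head-fixation training, I'll image both cohorts together around days 28, 56, and 84 and compare hemoglobin-corrected power at 0.5–4 Hz.

The evidence for window damage is slim, and I don't know its size. I'll log brightness, reflectance, and vessel sharpness at fixed settings to see whether my groups stay comparable.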